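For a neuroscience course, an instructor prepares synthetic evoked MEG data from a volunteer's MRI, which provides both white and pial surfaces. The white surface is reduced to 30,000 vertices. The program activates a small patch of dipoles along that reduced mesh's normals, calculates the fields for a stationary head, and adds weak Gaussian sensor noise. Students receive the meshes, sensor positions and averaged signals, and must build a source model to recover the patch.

In living cortex, current follows columns that may cross the white boundary obliquely. For clean recordings, it is then worth using vectors from white vertices to their pial partners. These differ from white normals by about 25°, above a resolution of roughly 15°, whereas refining the normals changes them by only about 10°. Here, however, the program laid the currents along the reduced mesh's normals, and the appropriate model follows from that.

1. Let nᵢ be the unit normal at vertex i, and let Gᵢ contain the sensor fields of unit dipoles along the three coordinate axes there. With amplitudes sᵢ and noise e, the data are y = Σ sᵢGᵢnᵢ + e.

2. A student who assumes directions dᵢ predicts Σ sᵢGᵢdᵢ. At the true amplitudes, the residual is r = Σ sᵢGᵢ(nᵢ − dᵢ) + e.

3. Because the noise has zero mean and is independent of the sources, the expected squared residual is ‖Σ sᵢGᵢ(nᵢ − dᵢ)‖² + E‖e‖².

4. The first term cannot be negative, and it vanishes when dᵢ = nᵢ. The ordinary normals therefore leave only noise. Directions drawn toward the pial surface would introduce a mismatch where none existed.

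5. Obtain nᵢ from the supplied reduced mesh with the same routine the program used. Typically this sums the normals of the triangles meeting at a vertex and scales the sum to unit length, with a consistent outward sign.

6. Compute Gᵢ from the head model and sensor positions, and assemble the lead field matrix from the columns Gᵢnᵢ.

7. Invert the averaged signals as usual, find the peak, and measure its distance from the planted patch.

Any remaining localization error comes from noise or the other assumptions of the inversion. The standard orientations are exact for these data, and the students can use them unchanged.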